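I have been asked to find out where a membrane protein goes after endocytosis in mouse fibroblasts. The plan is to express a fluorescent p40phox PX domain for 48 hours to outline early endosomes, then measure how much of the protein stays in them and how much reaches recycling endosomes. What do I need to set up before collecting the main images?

Ordinarily I would pick dim cells and show that transferrin recycles normally, but both precautions can pass a badly rearranged cell. In Balb 3T3 fibroblasts, PX expression for this long eliminates the central Rab11a compartment without changing transferrin release, and even the dimmer cells lose their central receptor pool. I could mistake the probe's doing for my protein's normal itinerary.

I need to see the compartment itself. I'll prepare coverslips with PX, the tag alone and PX R57Q, using my planned DNA dose and timing. R57Q cannot bind PI3P and spares the compartment. Whether the bound probe keeps other proteins off the lipid or reshapes the membrane, I need the same controls.

After 45 minutes of labelled transferrin uptake, I'll stain Rab11a and collect confocal stacks. For a few dozen cells per construct, dim through bright, plus untransfected neighbours, I'll record whether each marker clusters next to or under the nucleus.

If PX cells fall short, less DNA or an earlier harvest might help, so I'll try that and rescore. If they still differ, I'll map the protein without the probe, using an EEA1 antibody on fixed cells.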